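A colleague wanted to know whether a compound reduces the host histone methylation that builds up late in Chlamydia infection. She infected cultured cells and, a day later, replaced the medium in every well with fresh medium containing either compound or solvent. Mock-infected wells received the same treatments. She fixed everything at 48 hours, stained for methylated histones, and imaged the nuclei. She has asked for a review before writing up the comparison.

A quick write-up would present the solvent wells as the full effect of infection, and would probably understate it. Fresh medium at 24 hours itself partly suppresses hypermethylation at 48 hours. Her comparison remains fair, but the compound had less signal to reduce, and with every well refed, nothing on the plate reveals the loss.

She should repeat the experiment with untouched wells and dose into the existing medium. For each dosed well, she should withdraw about 100 µL, mix in stock or solvent, return it, and rock the plate. Compound, solvent, untouched, and fresh-medium-only conditions, each infected and mock-infected, fill 24 wells in triplicate.

The untouched infected wells establish the phenotype. Comparing them with fresh-medium wells measures the cost of refeeding, and comparing them with solvent wells shows whether dosing preserved the signal. She can then judge compound against solvent, checking bacterial load because slower growth also lowers methylation.

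The evidence covers only H3K4me3 and H4K20me3 in HeLa cells, so these controls also tell her whether her system is affected.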